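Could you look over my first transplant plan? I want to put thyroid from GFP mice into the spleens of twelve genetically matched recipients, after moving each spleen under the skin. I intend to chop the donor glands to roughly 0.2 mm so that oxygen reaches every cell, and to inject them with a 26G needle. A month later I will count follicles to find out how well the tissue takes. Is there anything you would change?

I would change both the chopping and the needle. Prepared your way, thyroid disappears from the spleen within a month, while 0.5–0.7 mm pieces given through wider needles keep their follicles. Either size or delivery could be to blame, and larger pieces with a wider bore address both. Labs get different results, so check yours by putting equal masses of 0.2 and 0.7 mm pieces through one 20G needle, confirming delivery in a few mice on day one, and counting follicles in the rest at four weeks. For your twelve recipients, use 0.7 mm and 20G.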